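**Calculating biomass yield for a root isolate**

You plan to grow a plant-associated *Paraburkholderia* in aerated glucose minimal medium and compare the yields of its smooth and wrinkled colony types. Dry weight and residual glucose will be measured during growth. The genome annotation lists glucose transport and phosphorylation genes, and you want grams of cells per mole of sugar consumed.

First confirm that missing glucose has really been consumed. In citrate-supplemented RPMI, the related *Burkholderia pseudomallei* temporarily leaves much of it outside as gluconate, even without an annotated glucose dehydrogenase. Your isolate may or may not do likewise.

For both colony types, assay glucose, gluconate and 2-ketogluconate initially, at about half depletion and near depletion. Any 2-ketogluconate can be counted as unconsumed, though that correction is unproven. If both acids are negligible, keep using glucose loss. If gluconate is substantial, follow it throughout and divide biomass gained by the fall in moles of glucose plus gluconate.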